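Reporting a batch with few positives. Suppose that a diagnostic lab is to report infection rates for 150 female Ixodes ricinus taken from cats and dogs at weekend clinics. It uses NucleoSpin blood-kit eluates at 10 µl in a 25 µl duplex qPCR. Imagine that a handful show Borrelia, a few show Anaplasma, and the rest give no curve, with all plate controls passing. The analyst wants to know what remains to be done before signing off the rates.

Possible fault: Some blank wells may be false negatives. These extracts can block detection outright at 10 µl, whatever the tick's feeding stage. Plate controls contain no tick extract and will still pass. Experience differs from lab to lab, so test this batch.

Test: Choose around 20 negatives representing both hosts and the range of engorgement. Dose the master mix with both targets, near the required detection level but high enough to amplify consistently. Compare each extract at 10 µl and 2 µl with a spike-only well. Record dropouts and Cq delays by target, since either can be lost alone.

Action: Retain all existing positives. If the spikes are unaffected, sign off the rates and continue spot checks. If they remain inhibited at 2 µl, try extra dilution or re-purification, then spike again. If 2 µl restores them, repeat all extracts lacking either target at 2 µl with no spike, including those already positive for the other organism. Calculate the rates from the positives of both runs together.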